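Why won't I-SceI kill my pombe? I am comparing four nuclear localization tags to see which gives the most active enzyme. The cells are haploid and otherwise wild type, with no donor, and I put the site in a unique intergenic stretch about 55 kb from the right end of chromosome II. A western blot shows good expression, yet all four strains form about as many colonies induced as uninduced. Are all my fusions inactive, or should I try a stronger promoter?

Move the site to an internal locus such as lys1 before you judge these enzymes by killing. You want essential genes on both sides and no nearby flanking direct repeats.

Where you are cutting now, almost every cell may heal. The dispensable tip is lost, and degradation can run roughly 20 kb inward to a DUF999 family repeat. That recombines with another copy in the same orientation relative to its telomere, supplying a new end. Unique sequence at the cut offers no protection, and a stronger promoter cannot recut a target that has vanished.

Here is how I would proceed.

1. Check for essential genes between your site and the telomere. If there are none, search inward to the first essential gene for repeats shared with chromosome ends.
2. Pilot active and catalytically inactive enzymes. Measure cutting during the first hours by Southern blot or quantitative PCR across the site, normalized to an uncut locus. Good cutting with normal plating means that survival is the wrong readout.
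3. Once you have confirmed that the internal site is lethal, calculate induced divided by uninduced colony-forming units, and divide by that ratio for a no-site control. The lowest value identifies your best tag.
4. If you cannot move the site, put a marker distal to it. Induce without selecting for the marker, recover on noninducing medium, and replica-plate. Rank by the fraction losing it above uninduced background. Confirm loss by PCR, because markers there can be silenced, and check the ranking against direct cutting, since it is not yet validated.
5. If the tags all saturate the assay, shorten or weaken induction. Most sites can be cut in under an hour.
6. Before blaming weak cutting or mutated targets, map several survivors by PCR at intervals over tens of kilobases inward and sequence the junctions.

The evidence for this rescue is narrow, so do not assume it for chromosome III, recombination mutants or other species.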